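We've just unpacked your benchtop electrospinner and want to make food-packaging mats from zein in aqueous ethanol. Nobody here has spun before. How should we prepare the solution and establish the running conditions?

Start with 30% w/v zein in 80:20 ethanol/water by volume. Add 3 g of zein gradually to about 7 mL of the mixed solvent, stir capped for an hour or two until dissolved, and make up to 10 mL. Let the bubbles rise and use it that day, since the viscosity changes on standing.

Load a Luer-lock syringe with a blunt 20 to 22 G needle, and set it 15 cm from a grounded collector covered in foil. Before running, follow the manual's grounding and interlock checks and arrange ventilation, because ethanol vapor is flammable. Always switch off and let the voltage discharge before reaching inside.

Set the pump to 0.8 mL/h. When a droplet appears, close the enclosure and raise the voltage slowly until it forms a cone with a steady jet, usually at 12 to 20 kV. If it drips, reduce the flow or add voltage. If the cone retreats into the needle, do the reverse. Aim for 30 to 50% relative humidity, and record it each run.

Collect briefly on a glass slide taped to the foil and check it under a microscope. Beads usually mean you need more zein, so try 35%. Wet, merged fibers call for less flow or a longer gap. Flat ribbons are normal. So is some crust at the tip, and moving to 70% ethanol can help if it keeps stopping the jet.

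Allow a few hours for a mat you can peel, then dry it overnight in a desiccator. Nonstick foil helps, as zein is brittle. The mats also shrink and lose their structure when wet, so moist foods will call for crosslinking or a protective layer.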